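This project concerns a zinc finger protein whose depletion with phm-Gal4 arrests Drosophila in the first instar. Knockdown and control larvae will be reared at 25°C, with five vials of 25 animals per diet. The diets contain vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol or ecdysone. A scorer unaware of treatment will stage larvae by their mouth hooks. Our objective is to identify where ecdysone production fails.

The primary outcome will be each vial's L3 fraction on day 5, expressed as (precursor − vehicle)/(ecdysone − vehicle) once efficient ecdysone rescue is confirmed. Reaching L2 will not count toward localization, since surplus sterol can drive one molt through a broadly impaired pathway.

Cholesterol groups will be followed to their final stage, with normal development implicating uptake or trafficking. A poor-to-full transition between neighboring compounds will identify the last limiting step. A graded increase will provisionally indicate pathway-wide reduction, pending gland expression data. Lacking a validated threshold, we will judge differences against variation among vials.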